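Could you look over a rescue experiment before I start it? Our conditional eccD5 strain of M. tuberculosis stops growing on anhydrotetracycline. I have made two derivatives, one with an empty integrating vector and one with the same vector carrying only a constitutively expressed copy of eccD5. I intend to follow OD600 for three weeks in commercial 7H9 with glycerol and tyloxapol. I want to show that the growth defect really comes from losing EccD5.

Your commercial broth is suitable. Its copper and zinc each become a concern when a conditional ESX-5 strain expresses a porin such as MspA, and then both should be omitted. Your construct supplies only EccD5, so this is routine complementation.

Pretreat the repressed cultures with 100 ng/mL anhydrotetracycline for three days, wash everything, and inoculate at OD600 0.01. Follow both derivatives with and without the drug, renewing it weekly and keeping selection identical. If the complemented strain grows like the untreated cultures while the repressed vector control stalls, attribute the defect to EccD5 loss.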